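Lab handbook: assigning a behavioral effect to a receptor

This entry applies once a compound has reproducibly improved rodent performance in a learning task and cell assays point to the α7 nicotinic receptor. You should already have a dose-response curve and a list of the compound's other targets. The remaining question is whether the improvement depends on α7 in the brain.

1. Select the blocker on brain occupancy, because this matters most. In mice at 10 mg/kg, subcutaneous NS-6740 can fill nearly all α7 sites, whereas systemic methyllycaconitine (MLA) may leave over four fifths free. Failure to block with MLA is therefore inconclusive.

2. Verify occupancy here, because the MLA evidence is slim and findings vary between labs. Dose about four spare animals per level on the behavioral schedule and route. Filter forebrain homogenate after five minutes at 4°C with 0.5–1 nM tritiated A-585539, defining nonspecific binding with excess MLA.

3. Calculate fractional occupancy as one minus the treated-to-vehicle ratio of specific binding. Compare several incubation times, since dissociation lowers the estimate.

4. Test the blocker on your compound's α7 currents and other targets, since micromolar NS-6740 also inhibits 5-HT3A.

5. Give a nearly saturating dose before a low, dependable compound dose, because excess agonist can overcome competition.

6. Include blocker-only and known-agonist controls, to exclude changes in memory or exploration and to demonstrate blockade. If these pass, losing the improvement supports α7 involvement.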